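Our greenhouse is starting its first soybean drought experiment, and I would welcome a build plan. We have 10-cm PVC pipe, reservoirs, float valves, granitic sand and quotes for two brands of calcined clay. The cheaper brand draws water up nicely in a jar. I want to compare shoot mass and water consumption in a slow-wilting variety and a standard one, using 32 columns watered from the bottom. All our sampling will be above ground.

Two choices matter most. Give every rooting pipe a polyethylene sleeve, even with your aboveground sampling. Without one, soybean can stay small and root shallowly, which would undermine your well-watered baseline. The cause and size of this effect are unsettled, and it may not extend to other systems. To check it locally, compare shoot mass and rooting depth in replicated sleeved and bare pipes.

Also, choose your clay only after growing soybeans to maturity in it. A brand can pass your jar test and still leave plants spotted with dead tissue or kill them early.

Then proceed in this order.

1. Blend sand and the proven clay 60:40 by volume.

2. Cap a lower pipe 40–60 cm tall, put 5 cm of gravel at its inlet, and fill it with mix. Attach a sight tube and a float valve fed by a reservoir.

3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.

4. Insert the sleeve with its bottom open so that mix meets mesh, then fill and tap. Sleeve the border pots as well, because undersized borders give less shade.

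5. Hold the water 2 cm below the mesh, saturate from above, and allow about four days for moisture to stabilize.

6. Sow, keep the pipes capped until emergence, and add 1 cm of gravel mulch.

7. Once plants are established, lower the water in the drought columns, choosing levels from a plot of moisture against height above the water table. Expect to lose roughly a fifth of shoot mass with a 10-cm drop and about half with 30 cm.

8. Multiply each reservoir's fall by its cross-sectional area to obtain consumption, skipping about four days after water table changes. Confirm steady moisture profiles and negligible loss once shoots are cut.

9. Examine root depth in a few controls. If they are stunted, check the sleeve and clay, then surface moisture. A dry top may call for shorter columns.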